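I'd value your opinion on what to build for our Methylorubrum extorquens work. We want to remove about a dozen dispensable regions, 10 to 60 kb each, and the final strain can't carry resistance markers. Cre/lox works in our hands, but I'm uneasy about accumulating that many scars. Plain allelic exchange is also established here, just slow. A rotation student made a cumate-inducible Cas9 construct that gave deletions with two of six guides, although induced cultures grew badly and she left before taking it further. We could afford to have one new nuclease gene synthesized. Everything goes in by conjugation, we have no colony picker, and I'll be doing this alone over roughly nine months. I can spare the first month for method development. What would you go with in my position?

I'd keep your allelic exchange and add the existing Cas9 as a counterselection for the second crossover. Cutting inside the region kills both unresolved integrants and wild-type revertants, so you get scarless deletions with little picking. Two working guides out of six is a reasonable start, and the poor growth may simply have been the intended killing.

Spend the first two weeks sequencing the construct and comparing a working guide, a nontargeting guide and empty vector by spot plating across roughly 0 to 100 µM cumate. Look for at least a hundredfold killing with a healthy nontargeting control. Use the rest of the month to try one real deletion, starting its integrant on day one.

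If Cas9 toxicity limits the dose, try one generation at about five times the growth-arresting concentration, staying below what the empty-vector strain tolerates, then plate without cumate. Cells can briefly survive more Cas9 than they can grow with, which may rescue weak guides. This is unproven in Methylorubrum, so compare survival and deletion frequency against mild induction, using a working guide and a failed one. Save the synthesis unless Cas9 is too toxic either way. In that case, a codon-optimized Cas12a is worth trying alongside production, although its T-rich PAMs are scarcer in this genome and it may be no gentler.

For each region, build a suicide donor with about 1 kb arms, retaining sacB if you use it, and three guides. Verify the integrant, conjugate in the Cas9 plasmid, grow without donor selection and plate on cumate, or pulse if that worked better. Screen 16 to 24 colonies with junction and internal PCRs, then cure the plasmid. Test curing early, because it could eat up the time you save. If the pilot gives fewer than about a quarter correct, go with plain sacB exchange and reserve Cas9 for regions that keep reverting.

Your tightest constraint is the calendar, since twelve sequential rounds at three weeks each would use all eight remaining months. Build the donors up front, merge neighbouring regions where possible and test deletions in parallel in the parent while stacking the most valuable first. I'd keep Cre for one or two stubborn regions, using lox66/lox71 to limit recombination between scars.

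Freeze every intermediate, check growth on methanol each round, and sequence the genome halfway and at the end.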